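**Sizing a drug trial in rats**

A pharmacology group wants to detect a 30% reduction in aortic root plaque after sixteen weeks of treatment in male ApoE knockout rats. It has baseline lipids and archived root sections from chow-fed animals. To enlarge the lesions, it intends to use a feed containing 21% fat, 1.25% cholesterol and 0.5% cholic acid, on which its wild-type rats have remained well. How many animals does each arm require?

The calculation requires a diet the rats can survive. This Paigen formula can kill all knockouts within a fortnight, apparently from pulmonary edema and with little warning, even though wild-type animals tolerate it for months. No attrition allowance covers that loss.

Use chow if mild root lesions at about six months of age will suffice. Otherwise, pilot a lower-fat or cholate-free diet in a few knockouts for at least four weeks. Observe breathing and activity at least twice daily, and measure lipids at baseline, around day five and weekly. Withdraw the feed if lipids keep rising steeply, euthanize rats with labored breathing, and reject the diet if necropsy reveals edema or emboli. Later deaths remain possible.

Then obtain the mean and standard deviation (SD) of root plaque percentage on the chosen diet at the intended endpoint. For 80% power at two-sided 5% significance, use:

n per arm ≈ 16 × [SD / (0.30 × mean)]²

The mortality evidence is narrow and other laboratories' findings are mixed, so verify tolerance in your own line.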